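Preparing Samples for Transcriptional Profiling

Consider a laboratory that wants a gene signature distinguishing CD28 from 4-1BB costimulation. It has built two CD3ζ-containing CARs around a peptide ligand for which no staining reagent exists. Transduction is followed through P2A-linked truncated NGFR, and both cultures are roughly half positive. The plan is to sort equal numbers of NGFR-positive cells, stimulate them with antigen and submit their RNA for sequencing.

Blot both cultures for CD3ζ before committing cells to sequencing. A linked marker can be abundant while the receptor is nearly absent, even in just one of two similar constructs. Sorting on NGFR would preserve that defect, and the supposed costimulation signature would largely describe stimulated versus unstimulated cells.

Around day five, lyse about five million washed cells per construct, including an untransduced control from the same donor. Separate equal protein amounts under reducing conditions and probe the cytoplasmic region of CD3ζ. The native chain runs near 16 kDa, while the CAR runs higher, at about 0.11 kDa per residue plus glycosylation. Divide the unsaturated CAR signal by the loading control and then by the NGFR-positive fraction.

This index has no validated threshold and does not establish surface display. Similar values support the planned sort, whereas a large gap confounds the signature. If one receptor is barely detectable, sequence its plasmid, retest it without the marker, and profile both designs in a shared, verified format. Because the frequency of such failures is unknown, check every final construct.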